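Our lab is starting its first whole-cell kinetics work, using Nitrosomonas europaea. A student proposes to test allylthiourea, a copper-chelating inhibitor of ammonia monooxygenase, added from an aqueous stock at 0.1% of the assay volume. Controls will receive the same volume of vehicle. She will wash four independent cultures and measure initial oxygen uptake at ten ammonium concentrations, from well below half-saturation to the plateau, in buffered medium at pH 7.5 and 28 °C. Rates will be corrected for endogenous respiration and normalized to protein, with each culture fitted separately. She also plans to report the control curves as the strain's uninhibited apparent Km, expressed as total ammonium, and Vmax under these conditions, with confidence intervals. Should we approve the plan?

The main question is whether her control curves really represent uninhibited cells, since a hidden inhibitor could give a perfectly smooth curve with misleading constants.

The vehicle is the first candidate. Ammonia monooxygenase is known to accept many small organic molecules, so an organic solvent could compete with ammonia in every tube, and matched controls would conceal it. Here, however, the stock is aqueous and the addition is only 0.1% of the volume. There is no plausible solvent effect, and a separate series without vehicle would tell you nothing useful.

Next, oxygen uptake might reflect something besides ammonia oxidation. She subtracts endogenous respiration, and washing removes residual ammonium and accumulated nitrite. Some oxygen is consumed downstream as electrons from hydroxylamine reach the terminal oxidase, but that is part of whole-cell ammonia oxidation. It would matter if she claimed constants for the isolated enzyme, which she does not.

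The substrate deserves a thought too. The enzyme is generally understood to use free ammonia, whose share of total ammonium depends on pH and temperature. She has buffered the pH, fixed the temperature and stated that the Km is apparent and expressed as total ammonium, so the number is properly defined. Any effect of transport into the cell is covered by the same wording.

Finally, depletion or a poorly covered concentration range could distort the fit. Initial rates address depletion of both ammonium and oxygen, and ten concentrations running from well below half-saturation to the plateau constrain both parameters. Fitting four independent cultures separately lets her confidence intervals reflect real variation between cultures. Copper chelation may not produce a simple competitive pattern in the treated samples, but she has not assumed one, and it has no bearing on the controls.

None of these alternatives survives the details you have given, and I am confident that the design supports the limited claim she intends. Yes, approve it as written, including reporting the control curves as the uninhibited apparent Km and Vmax under these conditions.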